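An enzymologist would naturally assume that extra iron can only help an iron-dependent oxygenase. But when the product contains a peroxide ring, the supplement can replace it with an isomer, probably by cleaving that ring. The enzyme is then credited with the wrong reaction.

Radiochemists likewise expect heated fluorine-18 labelling simply to install fluorine. Protected amino acid esters can also turn partly into their mirror images, probably because basic ions accompany the fluoride. Each procedure alters something that it was trusted to leave alone.

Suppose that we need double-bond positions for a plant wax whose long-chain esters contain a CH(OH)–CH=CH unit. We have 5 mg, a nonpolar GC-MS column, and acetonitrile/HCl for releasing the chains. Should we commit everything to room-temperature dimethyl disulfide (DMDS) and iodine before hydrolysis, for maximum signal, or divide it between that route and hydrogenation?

Two reactive groups sit together and face successive treatments, so the final molecules may differ from those intended. Iodine and acid stand where the iron and base stood, and the allylic alcohol is the fragile part. One chain could be reported as two isomers.

Simple allylic fatty alcohols give mainly normal bis(methylthio) adducts, but acid hydrolysis destroys these, leaving mostly allylic thioethers. Switching to bulky protecting groups helps the radiochemist, but acetylation is no rescue here: acetates give mainly two isomeric thioethers, with tris(methylthio) products minor even after four days. Suspect the same of the wax, and divide it.

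1. Carry a pure, similar ester through DMDS treatment and hydrolysis to check for thioethers.
2. Treat one wax portion identically, using any thioether fragments to locate only the three-carbon unit.
3. Hydrogenate the other over Adams' catalyst before hydrolysis, then acetylate and methylate.
4. Locate the oxygen by alpha cleavage, and place the double bond between the unit's remaining carbons.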